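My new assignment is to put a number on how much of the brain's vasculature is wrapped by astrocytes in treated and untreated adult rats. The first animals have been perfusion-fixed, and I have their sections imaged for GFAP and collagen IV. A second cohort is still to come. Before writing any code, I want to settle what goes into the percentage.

Ordinarily I would mask on collagen IV and measure nearby GFAP, but in this tissue the most thickly wrapped segments often lack collagen staining, even with pepsin retrieval. I would be throwing out my highest values. If I miss a fraction f of the surface, true coverage is (1 − f) × visible coverage + f × missed coverage. Treatment could change f, so I cannot count on the error cancelling.

The second cohort therefore needs its own vessel marker. I must see that it persists through dense GFAP and leaves GFAP staining intact. In mice, tomato lectin can fail the first requirement and fluorescent gelatin the second, so I will try a cold dextran–acrylamide fluorescent cast.

From that channel alone, I will build the surface and calculate each rat's percentage lying within one fixed distance of GFAP. The collagen problem is only thinly documented and its size is unknown, so I will repeat the calculation on collagen-positive segments to estimate it. My existing images support only a result explicitly limited to collagen-positive vessels.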